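A 190-base-pair PCR product from Arctic seawater can pass for a species of the diatom Pseudo-nitzschia. It actually comes from another genus that the "specific" primers happen to match, and counting it inflates diversity. In general, a selection rule can admit members that its designers never examined, and these get added to the target's total.

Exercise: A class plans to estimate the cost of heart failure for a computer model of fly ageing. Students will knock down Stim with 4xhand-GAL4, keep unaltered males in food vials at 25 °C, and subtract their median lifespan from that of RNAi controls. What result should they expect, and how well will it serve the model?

Solution: One selection rule determines what is called cardiac, so ask what else it admits. The driver matches the primers, the heart matches the intended genus, and the wing hearts, accessory pumps expressing hand, match the extra diatom. The model risks treating wing-related deaths as heart failure.

The size cannot be deduced from the analogy. This knockdown damages wings, probably through those pumps, so expect a gap of about a month, roughly 2.5 times the gap without wings. Deaths cannot be sorted as PCR products can, so the class must intervene beforehand. Remove both wings from every knockdown and control fly on the day of eclosion. Give the model that deficit, likely under two weeks, after cross-checking with tinC-GAL4, which spares the wings.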